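Tests that must pass through the same fragile step tend to fail together, and their failure looks like agreement. Take a mouse making a long repeat protein. You stain its tissue with two different antibodies and see nothing, yet denatured extracts contain the protein. Possibly its shape hides it. Both stains needed an accessible target, so the second was never independent evidence of absence.

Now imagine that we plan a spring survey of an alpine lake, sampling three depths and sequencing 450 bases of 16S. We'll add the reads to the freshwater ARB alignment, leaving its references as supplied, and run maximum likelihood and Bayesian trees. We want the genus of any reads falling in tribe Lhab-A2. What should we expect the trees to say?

Notice that we change the method but keep what it feeds on. Any defect there will reach both answers. The two trees are our two stains, and their reliance on correctly aligned bases matches the stains' reliance on access. So they may well agree on *Limnohabitans*, and we may overcount it.

No analogy could tell you the next fact. Lhab-A2 appears to hold two lineages, one within *Limnohabitans* and one related to *Polaromonas*, and both can live in mountain lakes. The label alone doesn't establish the genus.

The mouse needed a different assay, but we can rebuild the doubtful step itself. Export the tribe's references. Add near-full-length cultured sequences from *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and any other neighbouring genus, because an omitted genus can't expose a misplaced reference. Remove the gaps and realign everything with MAFFT. See which part of the tribe your reads join, trim all sequences to your 450 bases, and name the genus only if that placement survives.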